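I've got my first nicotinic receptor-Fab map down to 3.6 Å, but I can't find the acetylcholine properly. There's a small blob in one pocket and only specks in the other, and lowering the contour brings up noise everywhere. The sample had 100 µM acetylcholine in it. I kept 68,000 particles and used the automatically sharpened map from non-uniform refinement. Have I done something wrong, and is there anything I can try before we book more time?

Nothing here suggests a mistake. Acetylcholine has only ten non-hydrogen atoms, and at 3.6 Å a blob for its ammonium group may be all you see. For most subtypes, 100 µM should largely fill the desensitized sites, so I would suspect sharpening and local resolution before occupancy.

Start with the unsharpened map, then try B-factors of about -30, -60 and -90 Å², since automatic sharpening often breaks weak density into specks. Compare the pockets at a contour that suits their aromatic side chains. If those are also poor, the map is limiting. Check loop C against published apo and agonist structures too, because closure supports binding, although it does not prove it.

Next, run CTF refinement and per-particle motion correction, then local refinement with a soft mask around the extracellular domain and Fab variable domains. Use C1, and check the Fab and glycan positions for subunit misalignment. If one loop C remains smeared, try focused classification without alignment into two to four classes. Mask both neighbouring domains, as the ligand alone gives too little signal.

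Model acetylcholine only where density appears in both half-maps and sits sensibly in the aromatic cage. An unmodelled pocket need not be empty.

If it stays ambiguous, collect more particles, aiming for about 3 Å. Add fresh acetylcholine to 1 to 2 mM shortly before freezing to cover hydrolysis and any weaker site. If your Fab potentiates the receptor, also add acetylcholine before the Fab, which might otherwise close an empty pocket on a subunit it touches, even from a distance.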